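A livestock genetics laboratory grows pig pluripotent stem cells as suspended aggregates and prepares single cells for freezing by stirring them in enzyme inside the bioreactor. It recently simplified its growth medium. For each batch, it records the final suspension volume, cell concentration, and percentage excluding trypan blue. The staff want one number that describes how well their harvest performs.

Let the vessel contain N cells. Dissociation leaves L live cells, D countable dead cells, and M missing cells that have burst or remain caught in DNA and clumps. Thus N = L + D + M.

Viability is L/(L + D). Since M appears nowhere, half the cells could vanish without changing it. The useful quantity is recovery, (L + D)/N, which requires an independent estimate of N.

Obtain it from 3 mL of fully suspended culture, leaving volume V. Digest the pelleted sample in 1 mL of the same enzyme, matching the vessel's time and temperature. Flick every five minutes and triturate only to finish. If triplicate counts average c, then N = cV/3. For harvest concentration h and volume v:

Recovery = 100% × 3hv/(cV).

Because enzyme exposure is matched, a deficit suggests shear, to which the new medium may have sensitized the cells. That mechanism is unconfirmed, and pig cells may behave differently. Check by setting limits from replicate old-medium harvests and following recovery, growth, and morphology through at least three serial passages.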